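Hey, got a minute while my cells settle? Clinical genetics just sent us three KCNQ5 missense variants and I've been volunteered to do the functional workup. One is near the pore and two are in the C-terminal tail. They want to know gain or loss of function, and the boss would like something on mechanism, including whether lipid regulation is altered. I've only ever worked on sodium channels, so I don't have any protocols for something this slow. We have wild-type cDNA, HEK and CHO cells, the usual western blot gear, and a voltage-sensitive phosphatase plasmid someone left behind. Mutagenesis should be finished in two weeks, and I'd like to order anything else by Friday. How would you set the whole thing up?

Use CHO cells for their low potassium background, and practice on wild type now. Order XE991, retigabine, amphotericin for perforated patch to limit rundown, a PIP5K plasmid to raise PIP2, a surface biotinylation kit and a KCNQ5 antibody. Sequence that phosphatase plasmid too.

Hold at −80 mV, apply 2 to 3 second steps from −100 to +40 every 15 seconds, and measure tails at −60. Skip P/4, and hold more negative if a variant is open at rest. Compare current density, activation midpoint and deactivation with same-day wild type, using 10 to 15 cells over three transfections, then repeat mixed 1:1 with wild type.

For lipid regulation, compare current density with and without PIP5K. A deficit that disappears with PIP5K suggests a greater PIP2 requirement. Separately, coexpress the phosphatase and step to +100 mV. Faster decay suggests weaker apparent PIP2 affinity, but a variant might decay slowly and still need more PIP2, so read both tests together. For silent variants, check surface expression and try retigabine rescue.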